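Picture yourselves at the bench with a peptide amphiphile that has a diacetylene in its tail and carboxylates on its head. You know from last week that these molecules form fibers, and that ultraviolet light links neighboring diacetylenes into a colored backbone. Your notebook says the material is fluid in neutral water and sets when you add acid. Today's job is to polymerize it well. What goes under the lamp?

I suspect most of you picked the gel, because it looks more organized. But setting tells you only that the fibers form a network. The chemistry happens inside each fiber, where neighbors must meet at the right distance and angle. Take away the charge and you may get stronger assembly with poorer reaction. We think altered packing is the reason, though that is inferred.

So begin with the liquid, at pH 7, about five millimolar, with no salt added. Long fibers can be there already. Put a pH 5 sample on one side and a pH 9 sample on the other, since extra charge can hurt too. Switch on the lamp and collect spectra from thirty seconds out to an hour.

Now take the area under each curve between 400 and 700 nanometers. That is your relative polymer signal, and you narrow in on whichever pH makes it largest. Even a beautiful β-sheet spectrum cannot substitute for it. Will seven always win? We have too little evidence to say so, particularly for cationic peptides, which is why you run the screen.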